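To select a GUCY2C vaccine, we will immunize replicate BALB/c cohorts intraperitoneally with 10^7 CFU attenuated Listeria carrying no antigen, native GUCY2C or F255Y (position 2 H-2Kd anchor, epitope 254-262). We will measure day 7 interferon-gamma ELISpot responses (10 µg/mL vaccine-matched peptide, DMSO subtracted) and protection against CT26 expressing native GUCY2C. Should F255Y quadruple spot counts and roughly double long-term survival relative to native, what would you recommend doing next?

It helps to follow the peptide through the mouse. Within hours of injection, Listeria is making antigen inside phagocytes, and the fragments compete for H-2Kd. With tyrosine at position 2, the peptide fits the pocket Kd prefers, so it should stay displayed longer and give passing T cells more opportunity to be primed. That residue points down into the groove, leaving the exposed surface largely unchanged.

An anchor change can nevertheless shift the peptide's pose and recruit T cells that prefer the variant. Your ELISpot wouldn't reveal this. A cell primed on F255Y comes out of the spleen on day 7, near its effector peak, and spends the night surrounded by abundant F255Y peptide. It is never asked to recognize the native sequence, and the two vaccine groups are tested on different peptides. The fourfold gain could therefore overstate the gain in useful cells.

Now follow a sister cell into the tumor. It meets only native GUCY2C, naturally processed and displayed at far lower density than in the well. For altered specificity to overturn your choice, so few cells would have to recognize that target that protection was no better than with the native vaccine. Doubled long-term survival argues directly against that. The bacterial inflammation the cell experienced during priming is also an unlikely explanation, since both vaccines share the vector and dose, and the empty vector measures that contribution.

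I would select F255Y and advance it, because the survival result already tests recognition of the antigen that matters. Next, test treatment of established tumors and memory by rechallenge, and examine the intestine, where GUCY2C is normally expressed, for toxicity. Titrating native and variant peptides side by side in those experiments will show how much of the fourfold increase is cross-reactive, but the selection needn't wait for it.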